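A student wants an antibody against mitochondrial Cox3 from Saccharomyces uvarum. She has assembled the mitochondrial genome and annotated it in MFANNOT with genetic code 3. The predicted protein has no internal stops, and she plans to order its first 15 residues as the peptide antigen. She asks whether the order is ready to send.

**Why might this peptide be wrong?** Under code 3, MFANNOT accepts AUA as a start. AUA abounds in AT-rich upstream DNA, so her peptide could lie within an extension that the cell never makes.

**How should she locate the start?** She should rerun with `-g 4` and confirm an AUG matching the start of curated homologs.

**Can she order from that run's protein?** No, because code 4 misreads CUN and AUA in Saccharomyces. She should extract the coding sequence at the new coordinates, translate it with code 3, and then choose her peptide.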